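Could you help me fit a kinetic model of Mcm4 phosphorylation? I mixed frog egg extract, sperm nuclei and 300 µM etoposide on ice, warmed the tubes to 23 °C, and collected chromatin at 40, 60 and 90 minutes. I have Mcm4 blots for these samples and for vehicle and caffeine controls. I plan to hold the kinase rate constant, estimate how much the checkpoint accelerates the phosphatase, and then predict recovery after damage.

Your etoposide was already present when the sperm began to decondense, which undermines the assumption of a constant kinase rate. Topoisomerase II loads rapidly at that stage, and the drug traps it. The nuclei remain small and recruit less Cdc7, even when caffeine blocks the checkpoint. Your fit would credit the phosphatase with the effect of that missing kinase.

Ordinarily, Cdc7 has enough spare capacity to overcome checkpoint-recruited protein phosphatase 1 (PP1). A caffeine-reversible drop in your Mcm4 shift probably needs both reduced Cdc7 and increased dephosphorylation. Collect new inputs as follows.

1. Start the sperm without drug at 23 °C. Once microscopy shows formed nuclei, at about 30 minutes, add etoposide or vehicle. Adjust this for each extract, since replication follows shortly.
2. Alongside these, run additions at 0 and 15 minutes. Prepare every condition with and without 5 mM caffeine, and harvest 40, 60 and 90 minutes after adding sperm.
3. Measure the nuclei and blot chromatin for topoisomerase II, Cdc7, Mcm4 and PP1. Confirm that late treatment activates the checkpoint, for example through Chk1 phosphorylation.
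4. Box the Mcm4 band as equal upper and lower halves. Percentage hyperphosphorylation is 100 × upper signal / total signal. Assess its rescue separately from that of Cdc7.
5. To measure dephosphorylation, block Cdc7 with 50 µM PHA-767491 at 60 minutes and sample over three minutes. Expect faster loss with etoposide, and test PP1 dependence with 1.2 µM inhibitor-2.
6. Estimate the phosphatase rates from the late-addition and vehicle decay curves. Give your original samples their own kinase term before using them to model recovery.

Findings differ between laboratories, the timing evidence is qualitative, and the link between poor assembly and Cdc7 loss is inferred. Use your addition series to check that this explanation fits your extract.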